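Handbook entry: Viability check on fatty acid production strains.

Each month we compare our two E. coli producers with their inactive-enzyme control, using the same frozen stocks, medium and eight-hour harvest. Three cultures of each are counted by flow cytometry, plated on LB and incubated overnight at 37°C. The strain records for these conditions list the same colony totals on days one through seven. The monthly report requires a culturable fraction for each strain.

Overnight counts mislead when product-stressed cells keep forming colonies for days, at different rates in different strains. The records show that these three strains add nothing after the first morning under these conditions, so score them overnight as usual.

1. Choose plates with roughly 30–300 colonies, because sparse plates give noisy estimates and colonies merge on crowded ones.
2. Count them the morning after plating. This is already the final count, so the plates need no further incubation.
3. Calculate CFU/mL = colonies / (mL plated × dilution), writing the dilution as a fraction, to recover the concentration in the flask.
4. Divide by total cells/mL from the cytometer, so that a denser culture is not mistaken for a healthier one.
5. Check that the control gives close to one CFU per cell, since a large shortfall suggests a dilution, plating or counting error.
6. Report each strain's mean and spread that day. Include the construct and harvest age, because the overnight endpoint would need establishing again if either changed.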